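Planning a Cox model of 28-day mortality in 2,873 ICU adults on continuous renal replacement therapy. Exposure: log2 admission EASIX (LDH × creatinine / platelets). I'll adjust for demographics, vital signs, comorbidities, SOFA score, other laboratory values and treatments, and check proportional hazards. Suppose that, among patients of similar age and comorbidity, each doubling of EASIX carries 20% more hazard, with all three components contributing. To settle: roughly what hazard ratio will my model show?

Let's start with where EASIX came from. It was developed in stem cell transplant patients, where high LDH, high creatinine and low platelets can flag endothelial injury. Its value as an independent predictor relies on those markers varying meaningfully and telling us something the other covariates don't. Do we have that here?

We might first worry about creatinine, since nearly everyone has renal failure, and dialysis or low muscle mass can lower the value. But we have stipulated that all three components contribute in these patients. A narrower range would mainly cost precision, so that alone doesn't move us from 1.20.

Now let's write the two adjustment sets side by side. Our 1.20 compares patients of similar age and comorbidity. Our model also holds SOFA, vital signs, laboratory values and treatments fixed. SOFA scores platelets and creatinine directly. Its renal component may be near the ceiling here, but its platelet component will vary widely. Meanwhile, LDH tracks shock and liver injury, which we also capture through vasopressors, bilirubin and any lactate or transaminase values. We are therefore asking what EASIX adds once much of the illness it reflects is already known.

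Overlap alone needn't shrink a coefficient. We could keep 1.20 if those covariates predicted nothing beyond EASIX, but severity strongly predicts ICU death in its own right. We have a log hazard ratio of 0.18, and if roughly a third to two thirds is shared with those covariates, we keep 0.06 to 0.12. Checking proportional hazards won't reveal this.

So we should expect about 1.10 per doubling, roughly 1.05 to 1.15, with the exact value depending on correlations in our data. Let's fit the age and comorbidity model first, where 1.20 should appear, then add SOFA and the rest, reporting the final estimate as prognostic information beyond measured severity.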